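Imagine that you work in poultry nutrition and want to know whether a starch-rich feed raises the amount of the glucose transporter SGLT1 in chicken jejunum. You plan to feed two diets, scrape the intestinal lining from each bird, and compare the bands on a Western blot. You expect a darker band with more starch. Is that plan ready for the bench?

Remember that the band shows only the protein that survives your preparation. For the mouse amino acid transporter LAT4, scrapings can be so degraded that there is nothing useful to quantify. Washed villi released with EDTA give usable blots. We can't pin that on scraping itself, since other conditions differ too, and you shouldn't assume that chicken SGLT1 behaves alike. You should find out before you spend a flock on it.

Here is how you get villi. Open and clean the gut, then keep it between zero and four degrees. Wash small pieces three times in PBS lacking calcium and magnesium. Turn them slowly for half an hour in two millimolar EDTA, replace the liquid with fresh PBS, and invert to release the villi. Add protease and phosphatase inhibitors when you collect and again when you lyse.

From the same spare jejunum, also take a direct scraping and a scraping after inhibitor washes, and process all three alike. Confirm that villi give a good full-length band, and make them your default unless a scraping matches it.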